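If a bacterial mutant makes its missing polysaccharide before you induce the replacement gene, you might decide that the gene is irrelevant. You would be too quick. A multicopy plasmid can leak enough enzyme for complete rescue. Turning something down leaves a little activity, and many copies of a little can do the whole job.

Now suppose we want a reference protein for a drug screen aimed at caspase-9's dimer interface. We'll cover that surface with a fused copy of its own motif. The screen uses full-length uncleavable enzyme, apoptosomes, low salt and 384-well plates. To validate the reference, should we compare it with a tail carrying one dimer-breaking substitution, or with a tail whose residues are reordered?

Notice that the first choice only turns binding down, and a weak activity in rich supply can still saturate a response. The substitution is our uninduced promoter. Where are the many copies? There is only one tail, but it can never diffuse away, so the intact site experiences a high concentration. That is probably why a point-mutant tail can stop this enzyme as thoroughly as the native one. We would decide that any tail wrecks the protein, and discard a useful reference.

You may hope that an enzyme which pairs strongly will push the tail aside. But the tail imitates the partner, so it may be held more strongly too.

So take the reordered tail. Keep the same residues and linker, and move the important contacts out of position. Test it alongside unfused and native-tail enzymes, at equal concentrations in the screening mixture. Adopt the reference when the native tail inhibits and the scramble is as active as unfused enzyme.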